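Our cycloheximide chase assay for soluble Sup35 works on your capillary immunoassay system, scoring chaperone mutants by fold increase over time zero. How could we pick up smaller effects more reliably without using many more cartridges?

I would first stop dividing by a single time zero measurement. That signal is small and noisy in [PSI+] cells, and its error carries into every fold change. Instead, express soluble Sup35 as a fraction of total in the same lysate, and compare each mutant's change with that of wild type on the same cartridge.

Don't require a rise. Aggregates keep capturing monomer during the chase, so in weak [PSI+] the wild-type pool can fall, and a flat mutant may be releasing more. The evidence is indirect, so check that adding 3 mM guanidine to inhibit Hsp104 restores the fall in those mutants.

Save capillaries by dropping intermediate time points. Use one pilot per prion variant to find a time when wild type is about halfway through any rise or fall, so both faster and slower mutants show. Soluble and total at two times take four capillaries per culture, so 24 sample positions hold five mutants and wild type. If total stays constant, measure it once per culture and fit eight cultures.

Spend your repeats on independent cultures from different days, since growth and lysis usually vary more than capillaries do. Running one lysate several times alongside separate preparations will confirm that. Also run a dilution series once to find the linear range, keep the antibody near saturation, and fix the exposure and peak integration settings.

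Screen everything twice, then give only the promising or borderline mutants three or four fresh replicates, analysed with run as a blocking factor. With 15 percent variation, about four cultures per strain will reliably reveal a 40 percent difference, whereas 20 percent needs roughly a dozen.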